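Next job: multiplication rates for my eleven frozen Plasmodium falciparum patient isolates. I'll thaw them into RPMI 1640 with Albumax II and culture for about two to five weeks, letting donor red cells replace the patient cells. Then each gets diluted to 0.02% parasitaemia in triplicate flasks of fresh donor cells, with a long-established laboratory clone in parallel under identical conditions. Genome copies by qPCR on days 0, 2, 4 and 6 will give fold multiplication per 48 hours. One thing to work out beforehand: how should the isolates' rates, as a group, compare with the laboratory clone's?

The main difference between your lines is their history. The laboratory clone has had years of selection for growth in culture, whereas the isolates were recently selected in patients. They may invade less efficiently in a flask, tolerate Albumax less well, or commit more parasites to gametocytes.

Could your preliminary culture erase that difference? Two to five weeks is roughly 7 to 18 cycles, enough for recovery from thawing and for faster genotypes in mixed infections to gain ground. However, a new mutant with even a 20% advantage per cycle would become only about 4 to 27 times more frequent, far too little to take over from a rare start. Losing the poorest growers could also narrow the gap, but probably won't close it.

Genome counts also depend on stage, since a schizont contains many copies. This can distort a single interval, but sampling every 48 hours and fitting all four points should limit the effect across eleven isolates.

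I would expect the isolates to multiply more slowly as a group, with considerable variation. As rough estimates, expect two- to eightfold per 48 hours, centred near four or five, against about eight- to tenfold for the clone. The fastest isolates may approach it.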